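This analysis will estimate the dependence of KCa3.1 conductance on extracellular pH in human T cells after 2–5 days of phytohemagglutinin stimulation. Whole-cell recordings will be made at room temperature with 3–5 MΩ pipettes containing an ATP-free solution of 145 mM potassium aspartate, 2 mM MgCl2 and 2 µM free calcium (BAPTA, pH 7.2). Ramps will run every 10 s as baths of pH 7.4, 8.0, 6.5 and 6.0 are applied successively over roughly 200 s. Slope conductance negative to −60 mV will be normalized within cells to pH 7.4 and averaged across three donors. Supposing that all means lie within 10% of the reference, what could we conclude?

Let's ask what this measurement relies on. We need KCa3.1 to dominate the slope and remain stable. Resting T cells have few of these channels, but stimulated cells typically have hundreds, and 2 µM calcium activates them almost fully. Below −60 mV, Kv1.3 is essentially closed, while aspartate limits chloride current. Leak would have to be a large share of the conductance to hide a pH effect, which is unlikely with good seals and reversal near the potassium equilibrium potential.

Could ATP-free dialysis cause rundown? It could, since phosphorylation supports KCa3.1 activity. But our recording lasts only about 200 s, and we move first alkaline, then acid. To produce a flat result, drift would have to cancel the pH effect at every step. Rundown would actually exaggerate any acid inhibition in the final baths, so concealment is unlikely. A return to pH 7.4 would check this directly.

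We can conclude that KCa3.1 conductance in these activated T cells is essentially insensitive, within about 10%, to brief changes in extracellular pH from 6.0 to 8.0. That applies at room temperature and near-saturating calcium, and leaves intracellular pH effects and changes in calcium sensitivity untested.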